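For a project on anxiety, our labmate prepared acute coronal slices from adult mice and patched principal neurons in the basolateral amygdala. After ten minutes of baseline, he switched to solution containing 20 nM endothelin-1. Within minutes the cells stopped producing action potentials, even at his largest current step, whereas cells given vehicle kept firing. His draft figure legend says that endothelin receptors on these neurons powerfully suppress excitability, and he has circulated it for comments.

Blood vessels in a fresh slice still tighten in response to endothelin-1. At 1 nM and above, recordings become unstable and spikes disappear, probably because the tissue moves. His legend is therefore unsupported, and vehicle, which causes no constriction, cannot rescue it. He should repeat with new slices at 200 pM. Since that limit is only loosely established, he should film a neighboring large vessel and go lower if it narrows. An interpretable result would be partly reduced firing in cells that still spike and hold series resistance within 15% for 30 minutes.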